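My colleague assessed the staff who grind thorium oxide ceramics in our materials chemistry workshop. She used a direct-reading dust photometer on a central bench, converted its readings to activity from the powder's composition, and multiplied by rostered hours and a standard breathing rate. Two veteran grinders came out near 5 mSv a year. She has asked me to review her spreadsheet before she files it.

Most reviewers would recheck the arithmetic, but that cannot reveal dust the instrument missed. Photometers respond poorly to coarse particles, and bench air may understate what a grinder breathes. She needs validated personal samplers and verified workloads.

Both veterans also need repeated 24-hour urine ICP-MS or lung counts, wherever the predicted signal is detectable. Subtract background, then divide by the ICRP Type S prediction for 1 Bq/day over their service. Compare that intake with hers, and investigate persistent gaps. Evidence on their size is thin, so no borrowed multiplier can replace measurement.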